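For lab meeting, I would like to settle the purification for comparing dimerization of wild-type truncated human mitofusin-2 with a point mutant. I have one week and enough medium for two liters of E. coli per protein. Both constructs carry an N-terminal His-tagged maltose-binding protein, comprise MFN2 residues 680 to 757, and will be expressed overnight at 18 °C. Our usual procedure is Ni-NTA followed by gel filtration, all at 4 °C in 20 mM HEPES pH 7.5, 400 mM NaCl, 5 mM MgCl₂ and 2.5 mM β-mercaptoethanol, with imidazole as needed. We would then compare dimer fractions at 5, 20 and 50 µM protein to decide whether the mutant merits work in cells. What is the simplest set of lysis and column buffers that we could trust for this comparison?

Your usual buffer is close, but it is worth checking what else could register as a difference in dimerization.

Residues 680 to 757 cover the C-terminal heptad repeat and lack both the GTPase domain and the membrane anchor. You therefore need no nucleotide, have no evident use for magnesium, and have no membrane segment requiring detergent. The 400 mM NaCl could shift coiled-coil affinity, especially if your mutation changes a charge, but it also helps solubility and is a reasonable condition for a first comparison. MBP is monomeric, so it should not create dimers itself.

The reductant is harder to dismiss. This fragment contains cysteine, including Cys684, and 2.5 mM β-mercaptoethanol loses strength in air, particularly with trace metal from a nickel column. If one preparation waits longer, it could accumulate disulfide-linked dimers that resemble a mutational effect. Both proteins would still look identical on a reducing gel. Switching to TCEP largely removes that risk without adding a step.

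The other concern is that MBP can keep an aggregated passenger soluble. This amphipathic helix might form larger assemblies, and a well-behaved wild type would not vouch for the mutant. Detergent might suppress that, but it could also compete for the interface you want to measure. Gel filtration already reveals large aggregates, so I would leave detergent out.

I would use one base buffer of 20 mM HEPES pH 7.5, 400 mM NaCl and 1 mM TCEP. Add 20 mM imidazole for lysis and washing, and 250 mM for elution, with the pH readjusted. Use the base buffer alone for gel filtration and all three assay concentrations.

Take two precautions. Run alkylated assay samples on a nonreducing gel to check that the dimers are noncovalent, and dilute some of each 50 µM sample to 5 µM to check that it returns to the same dimer fraction as the original 5 µM sample.

I expect two liters each to be ample, and am fairly confident you would detect a large effect, though less sure that your concentrations will span the monomer-to-dimer transition.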